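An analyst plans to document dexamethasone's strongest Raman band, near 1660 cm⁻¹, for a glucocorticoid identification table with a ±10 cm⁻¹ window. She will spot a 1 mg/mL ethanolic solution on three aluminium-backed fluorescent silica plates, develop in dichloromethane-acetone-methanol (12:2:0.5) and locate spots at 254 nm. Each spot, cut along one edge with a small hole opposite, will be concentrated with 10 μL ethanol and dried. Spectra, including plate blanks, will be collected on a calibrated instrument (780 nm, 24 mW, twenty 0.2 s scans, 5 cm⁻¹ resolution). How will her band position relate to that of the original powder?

The band near 1660 cm⁻¹ arises from stretching of dexamethasone's conjugated A-ring carbonyl and double bonds. Dissolution and chromatography leave that structure intact, but hydrogen bonding to silica or altered crystal packing could shift the band.

To matter, the shift would have to exceed 10 cm⁻¹. Concentrating the spot gathers the drug into a small deposit, and drying removes the ethanol, favouring solid drug over a thinly adsorbed layer. The carbonyl is also already hydrogen bonded in the powder, so contact with silanols is a limited change in environment. Slight broadening and a shift of a few wavenumbers are more likely than movement outside the window. Silica has no strong Raman band here to displace the apparent maximum, and the plate blanks will reveal any indicator background.

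Her band should therefore remain near 1660 cm⁻¹, probably within roughly 5 cm⁻¹ of the powder value and inside the ±10 cm⁻¹ window. It may be weaker or broader, but its position should be suitable for the identification table.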